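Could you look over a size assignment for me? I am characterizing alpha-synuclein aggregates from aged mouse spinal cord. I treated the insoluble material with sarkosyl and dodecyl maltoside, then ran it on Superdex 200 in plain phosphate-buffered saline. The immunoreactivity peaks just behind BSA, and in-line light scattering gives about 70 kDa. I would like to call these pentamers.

Write "size undetermined" for now. Large detergent-treated prions can elute there too, apparently sticking to the matrix until trailing micelles release them. Those micelles can also dominate scattering. Results vary between labs, and synuclein needs its own testing.

Inject detergent alone at your sample's concentration, and discard the scattering mass if that peak reappears. Rerun with both detergents in the buffer, where earlier elution suggests adsorption. Above all, sediment the load and peak through sucrose gradients, including one containing detergent, beside monomer and standards. Pentamers stay near the top. If the methods disagree, report the sedimentation bound.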